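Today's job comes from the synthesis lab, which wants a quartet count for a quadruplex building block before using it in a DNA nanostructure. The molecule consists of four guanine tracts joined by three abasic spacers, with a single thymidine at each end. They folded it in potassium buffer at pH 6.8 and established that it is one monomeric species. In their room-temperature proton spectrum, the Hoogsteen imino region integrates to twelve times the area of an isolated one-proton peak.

Normally I divide the imino proton count by four, and the weakness is that this assumes every quartet shows up. One capped by paired loop cytosines can vanish around neutral pH through protonation exchange, which calls for a pH series on the folded material, reaching below 6. Here, though, the loops carry no bases and the ends are thymidines. There is no cytosine to form that cap, so the ordinary arithmetic stands. I will report three quartets from these twelve protons and move on to routine NOE assignment without titrating.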